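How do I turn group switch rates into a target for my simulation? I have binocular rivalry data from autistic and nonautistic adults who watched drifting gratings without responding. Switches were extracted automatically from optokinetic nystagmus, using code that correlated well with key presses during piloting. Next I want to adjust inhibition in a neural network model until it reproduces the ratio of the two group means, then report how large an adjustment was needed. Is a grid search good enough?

Best answer: A grid search will do, but your target ratio is probably too close to one, which would make the required adjustment look too small. Nystagmus counts can overstate slow switching and understate fast switching despite an excellent correlation with reports.

Think of the measured rate as M = hT + f, with T the true rate, h the share of switches found and f the false alarms per minute. Purely for illustration, h = 0.75 and f = 3 turn true rates of 4 and 12 into 6 and 12. You would be fitting a twofold difference when the truth was threefold.

Before searching, do the following.

1. Record slow and fast switchers from both groups during reported rivalry and during replay with physical reversals. Count only changes between different exclusive percepts, timed at the middle of any mixed period.
2. Plot detector rate against reference rate alongside the identity line. The slope estimates h and the intercept f. Verify the slope with replay, since noisy reports flatten it too.
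3. Cross-check by pairing individual events within a window of about 1.5 seconds centered on the usual lag, allowing for chance pairings.
4. See whether misses cluster among closely spaced switches before changing the smoothing. Compression needs no selective loss of brief percepts, so a shorter filter may not help.
5. Compare h, f, blinks and lost tracking across groups. If errors differ, the gap could even be exaggerated, and each group needs its own T = (M − f)/h.
6. If errors are shared, use (M2 − f)/(M1 − f) as your target. Because h cancels, estimating f well matters most for you.
7. Check that corrected rates follow the identity line in held-out data. Then bootstrap participants through calibration, ratio and grid search.

Report the inhibition change for both raw and corrected targets. The evidence for compression is narrow and the linear model is an interpretation, so use your own coefficients and note that they may shift when people stop reporting.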